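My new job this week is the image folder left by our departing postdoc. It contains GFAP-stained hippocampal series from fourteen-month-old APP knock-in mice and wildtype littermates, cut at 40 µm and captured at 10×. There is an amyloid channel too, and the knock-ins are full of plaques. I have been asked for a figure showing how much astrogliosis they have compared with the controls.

A quick bar chart of whole-hippocampus coverage could tell everyone that these mice have less gliosis than controls, even with reactive astrocytes ringing every plaque. If the wide stretches between plaques have lost GFAP, that loss can swamp the bright patches. So I need to pull out the clustered signal and plot it next to the total, region by region, since the layers may disagree too.

I'll pick seven matched levels per mouse and draw four outlines on each: whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare. After checking the scale calibration, I'll put every 8-bit image through the same threshold and save the positive areas.

The important extra step uses that very mask. I'll run Analyze Particles at 1400–Infinity µm², leave circularity wide open, set Show to Masks, and measure what survives inside my saved outlines. Watershed would chop up my clusters and hole filling would pad them, so both stay off.

Our thickness and magnification suit that cutoff, but our staining might not. I'll try a few images first to see whether most lone cells vanish and the clumps stay. A little wildtype signal from touching cells won't bother me, although whole networks would send me back to the threshold and cutoff. Then I'll commit to the settings before looking at group differences.

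Each mouse gets two numbers per region. Total coverage is 100 × Σ positive area / Σ outline area, and clustered coverage is 100 × Σ surviving area / Σ outline area. My genotype tests need to include litter and correct for multiple comparisons.

If clustered coverage climbs while the total stalls or drops, I'll read that as likely focal astrogliosis and consult the amyloid channel before attributing it to plaques. I shouldn't count on a drop, though, since results vary between labs and most see the total rise. Whatever comes out, I'll lay the masks over the raw images and nudge both settings to see whether the answer holds.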